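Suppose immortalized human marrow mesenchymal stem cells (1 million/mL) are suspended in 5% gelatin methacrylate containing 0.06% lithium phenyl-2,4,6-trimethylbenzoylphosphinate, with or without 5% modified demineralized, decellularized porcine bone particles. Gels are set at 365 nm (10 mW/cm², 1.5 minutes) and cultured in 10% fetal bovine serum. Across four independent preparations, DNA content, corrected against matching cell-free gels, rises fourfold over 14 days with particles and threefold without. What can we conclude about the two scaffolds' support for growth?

Both scaffolds support growth, and the gel with bone particles supported modestly more. Taking DNA as a measure of cell number, a fourfold rise represents two net doublings in 14 days, compared with about 1.6 without particles. That means roughly a third more cells from the same starting number. Decellularized bone can retain porcine DNA, which might inflate the readings, but the matching cell-free gels carry the same background and it has already been subtracted. The increase therefore reflects the seeded cells. Four independent preparations make this a reasonable comparison, with the spread among them determining how precisely the advantage of the particles can be stated.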